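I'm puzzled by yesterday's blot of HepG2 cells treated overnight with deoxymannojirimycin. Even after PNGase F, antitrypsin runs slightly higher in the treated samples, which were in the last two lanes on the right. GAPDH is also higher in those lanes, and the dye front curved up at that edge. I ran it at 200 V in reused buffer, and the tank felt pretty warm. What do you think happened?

Your gel most likely smiled. GAPDH isn't N-glycosylated, so its matching shift, along with the curved dye front, means those lanes ran slowly. Running at 200 V in reused buffer probably caused uneven heating, letting the warmer center outrun the edge. Deoxymannojirimycin leaves high-mannose glycans that PNGase F readily removes, so treated and control antitrypsin should line up after digestion.

I'd rerun the leftover digests this way:

1. Use fresh buffer, fill the outer tank and check that the inner chamber isn't leaking. Run at 80 V through the stack, then 100 to 120 V.

2. Alternate control and treated samples in the central lanes, with a ladder on each side, so position can't mimic treatment.

3. Match sample volumes and salt, and fill empty wells with 1× sample buffer.

4. Include undigested samples to confirm that antitrypsin drops to roughly 44 kDa.

If the difference disappears, you're done. If GAPDH lines up but antitrypsin still runs high, repeat the digest with thorough denaturation, NP-40 to counter the SDS, and more enzyme.

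To confirm that the drug worked, use Endo H on antitrypsin from the medium. It should become sensitive after treatment, while the control stays largely resistant.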